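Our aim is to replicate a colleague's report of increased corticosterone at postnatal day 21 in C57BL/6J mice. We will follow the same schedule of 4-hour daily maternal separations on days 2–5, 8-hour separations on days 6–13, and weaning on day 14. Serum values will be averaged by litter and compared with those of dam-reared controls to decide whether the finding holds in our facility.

These hormone values arise from a week of feeding as well as the rearing schedule. Recovery gel alone produces lighter pups with higher corticosterone, while moistened complete chow keeps both measures near control levels. Copying only the schedule could therefore produce a false failure to replicate.

Before enrollment, we will obtain the original food product, formulation, amount, feeding window and chow access, then match and report all five. An effect obtained on gel will never be used to size a chow cohort. Only litters fed the matched diet will count toward the replication test.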